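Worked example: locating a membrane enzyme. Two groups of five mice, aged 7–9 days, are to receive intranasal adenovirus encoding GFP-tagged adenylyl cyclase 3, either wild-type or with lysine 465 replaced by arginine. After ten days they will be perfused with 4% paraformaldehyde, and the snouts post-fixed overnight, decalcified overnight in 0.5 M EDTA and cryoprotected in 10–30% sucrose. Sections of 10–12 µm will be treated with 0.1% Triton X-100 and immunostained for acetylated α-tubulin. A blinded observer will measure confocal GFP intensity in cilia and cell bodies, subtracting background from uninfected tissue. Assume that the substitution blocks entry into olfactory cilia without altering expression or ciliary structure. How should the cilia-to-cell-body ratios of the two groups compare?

Let's imagine we get the wrong answer despite good tubulin staining and clean background, and work backwards. Those controls tell us that cilia survived, but not that the GFP inside them did. Could overnight fixation, EDTA and Triton strip or dim the ciliary signal, so that a protein present in life looks excluded?

Adenylyl cyclase 3 has twelve membrane-spanning segments, its GFP is covalently attached, and we crosslink it before it meets detergent. GFP generally tolerates paraformaldehyde, near-neutral EDTA and 0.1% Triton, and reading its own fluorescence avoids epitope masking. We may lose some brightness, but uniform dimming cancels in each ratio, and a cilia-specific loss shared by both constructs largely cancels between groups. To invent a difference, processing would have to remove the mutant selectively from cilia, which is implausible for one lysine-to-arginine change. To hide one, it would have to erase nearly all wild-type ciliary signal, which is unlikely and would be obvious.

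The other thing our controls can't show is exactly where the light comes from. The cilia lie in a thin mat just above the dendritic knobs, so mutant protein held in a knob could spill into our ciliary measurement. That would raise the mutant ratio and narrow the gap. To close it, the spill would have to rival the signal from wild-type enzyme concentrated along the cilia. With confocal sections and regions drawn on the tubulin-positive layer clear of the knobs, we should get only a small residual signal.

We therefore expect a much higher cilia-to-cell-body ratio in the wild-type group. Wild-type GFP should be enriched in the cilia, while K465R should remain in cell bodies, dendrites and probably knobs, with ciliary signal near background and a ratio approaching zero. Acetylated α-tubulin staining should look alike in both groups.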